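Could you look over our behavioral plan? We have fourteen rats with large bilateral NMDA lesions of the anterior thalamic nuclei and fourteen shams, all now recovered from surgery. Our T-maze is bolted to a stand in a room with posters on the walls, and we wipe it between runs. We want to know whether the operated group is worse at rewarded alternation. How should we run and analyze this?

Your rats have large permanent lesions, and that means the maze you own should do the job. With partial manipulations such as chemogenetic inhibition, rats may retain enough function to compensate using the look and feel of the arms. Those experiments benefit from rotating the maze between sample and choice. Permanent anterior thalamic damage usually impairs ordinary alternation with all those cues available, so go ahead with the standard task.

1. Begin your approved food restriction and habituate the rats until both groups eat readily in the goal arms. Have someone code the animals so that the tester is blind to surgery.
2. For the sample run, block one goal arm, release the rat from the stem, and let it eat in the open arm.
3. Lift it out, wipe as usual, and remove the block. Keep the delay near 10 seconds if feasible, and identical between groups.
4. Release it from the same start with only the opposite arm baited. Use a fixed criterion for a choice, such as all four paws entering an arm.
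5. Run about twelve sessions of eight trials. Balance left and right samples, with at most two consecutive samples on one side.
6. Record running times and omissions, so that you can spot motor or motivational problems.
7. Verify the lesions histologically, applying inclusion criteria set without reference to the scores.
8. Analyze accuracy with group as a between-subject factor and session block as a repeated factor, keeping the rat as the experimental unit. Report the group difference with its confidence interval, and confirm that shams perform well above 50%.

Lower accuracy in rats that run and eat normally would support a lesion-induced alternation deficit. It would not identify which cues they can no longer use, but your question does not require that.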